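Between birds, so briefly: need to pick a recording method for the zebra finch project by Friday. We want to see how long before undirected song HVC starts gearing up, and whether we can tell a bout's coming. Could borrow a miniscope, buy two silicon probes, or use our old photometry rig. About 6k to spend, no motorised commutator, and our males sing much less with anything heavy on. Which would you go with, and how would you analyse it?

I'd buy the silicon probes, assuming you can borrow an acquisition system. Spikes give you the timing, and HVC interneurons and projection neurons can both change firing before song. Aim for about a gram implanted, with a fine counterbalanced tether and a low-torque passive commutator. Get a quote including headstage and drives before Friday, and try dummy weights now, picking males that keep singing alone.

The miniscope is better if you need the same identified cells across days, but weight and viral expression make it riskier. Photometry is the light, cheap fallback if birds won't sing with probes, though it gives only a slow population signal.

Record continuously, with audio on the same clock. Take bouts preceded by at least five seconds of silence and align to the first introductory note, or those notes will look like preparation. Compare firing with matched silent periods, finding the first sustained divergence and bootstrapping over bouts. That lead may just reflect how slowly firing fluctuates, since alignment omits rises that led nowhere. Before calling it preparation, check whether a simulation with matching dynamics gives the same ramp when song-associated states trigger bouts at random, at your observed rate.

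For prediction, run regularised logistic regression on past-only 100 ms spike counts sampled regularly throughout silence, asking whether song starts within, say, 0.5, 1 or 3 seconds. Claim prediction only at horizons where it improves on elapsed silence alone, in held-out blocks with natural class frequencies. Report bouts detected against false alarms per minute, bird by bird. Include calls and hops as controls, so you know it's predicting song specifically.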